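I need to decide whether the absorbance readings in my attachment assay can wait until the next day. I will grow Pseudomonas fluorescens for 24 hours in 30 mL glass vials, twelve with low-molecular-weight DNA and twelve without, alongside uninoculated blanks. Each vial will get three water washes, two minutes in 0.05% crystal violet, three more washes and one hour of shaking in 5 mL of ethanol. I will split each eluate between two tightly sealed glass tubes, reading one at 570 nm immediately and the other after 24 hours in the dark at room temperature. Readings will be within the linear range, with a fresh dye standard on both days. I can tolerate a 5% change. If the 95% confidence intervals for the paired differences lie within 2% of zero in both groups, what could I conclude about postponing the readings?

Splitting each eluate means that variation in growth, washing and staining affects both readings of a pair equally. Those steps may make my attachment measurements noisy, but they cannot create a change overnight. The dye has also left the vial before the wait begins, so the later reading does not benefit from extra extraction time.

Evaporation would concentrate the dye, while fading or adsorption to the tube would lower its absorbance. Tight seals and darkness should keep the first two small, and the paired readings measure the net effect of all three. Could a change in the spectrophotometer conceal a loss? A stored standard might fade along with my samples and disguise one, but mine is fresh on each day, so it provides an independent check. Working within the linear range also means that saturation cannot make unequal concentrations look equal.

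Crystal violet binds DNA, so material carried into the ethanol could conceivably make the treated eluates age differently. Six washes should leave little free DNA, and, more decisively, I am estimating the change separately in each group. Opposite shifts could not cancel in a pooled average. Whether DNA itself retains stain matters for interpreting attachment, but that would be the same whichever day I read the tubes.

Intervals lying wholly within 2% of zero would be positive evidence of stability, because they exclude average changes anywhere near my 5% limit. Even if the groups moved to opposite ends of that range, their ratio would shift by only about 4%. The intervals describe means, so they do not guarantee every tube, but twelve pairs could not give such narrow limits if the scatter were large, and my comparison rests on group means.

With that result, I would be confident that a 24-hour delay is acceptable for these ethanol eluates, kept tightly sealed in glass in the dark at room temperature. I would go ahead and read them the next day, storing them exactly as tested, with no further controls.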